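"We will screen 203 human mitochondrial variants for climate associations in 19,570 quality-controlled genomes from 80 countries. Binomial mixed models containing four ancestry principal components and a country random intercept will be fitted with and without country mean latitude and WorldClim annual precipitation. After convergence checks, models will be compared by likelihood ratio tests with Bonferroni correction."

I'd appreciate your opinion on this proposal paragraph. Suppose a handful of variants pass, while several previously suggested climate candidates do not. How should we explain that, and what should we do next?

The natural reading is that a handful of variants track latitude or precipitation after adjustment for ancestry, while the earlier candidates lack support in this screen.

Could two variables describe climate too crudely and hide those candidates? That would require their frequencies to follow something largely independent of both. However, the main mitochondrial hypothesis concerns cold and heat production, and across 80 widely spread countries, distance from the equator tracks annual and winter temperature closely. Provided latitude is entered as an absolute value, adding temperature would mostly duplicate it. A candidate specific to high altitude would fall outside this test, but broad thermal gradients are covered.

Non-replication is unsurprising anyway. The threshold is about 0.00025, climate varies across only 80 units, and ancestry adjustment removes geographic patterns that may have generated earlier suggestions. Next, report effect sizes and intervals for the earlier candidates, check whether the hits mark the same haplogroup, and seek independent replication.

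The straightforward reading holds: the hits are candidate climate associations, and the others are unsupported here without being disproved.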